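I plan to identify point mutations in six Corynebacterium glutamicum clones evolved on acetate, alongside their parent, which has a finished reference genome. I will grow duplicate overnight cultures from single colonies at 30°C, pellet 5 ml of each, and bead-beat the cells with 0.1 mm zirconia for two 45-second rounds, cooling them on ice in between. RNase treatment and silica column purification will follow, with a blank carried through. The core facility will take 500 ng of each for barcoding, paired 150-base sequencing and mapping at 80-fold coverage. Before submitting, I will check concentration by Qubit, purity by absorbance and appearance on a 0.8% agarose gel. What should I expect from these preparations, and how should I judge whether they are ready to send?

I should expect sheared DNA, probably a broad smear from a few kilobases up to ten or twenty, rather than a tight band near the well. Two rounds with zirconia beads will break chromosomes as well as cells. That could look like a failed preparation, but the library needs inserts of only a few hundred bases, so the core will fragment it much further anyway. Gentler lysis would gain me nothing for calling point mutations.

Poor yield is a possibility given the tough mycolic acid envelope, although bead beating is well suited to it. Five millilitres of dense culture should give a few micrograms, comfortably above the requirement even with incomplete lysis. Leftover RNA could inflate absorbance, but I am using RNase and taking the concentration from Qubit. Nuclease damage seems unlikely with cooling and prompt purification, and it would show as material concentrated at the bottom of the gel.

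A mutation arising during overnight growth should be too rare to pass as fixed at 80-fold coverage, and the duplicates give me a fallback. Differences between my parent and its published reference could masquerade as evolved changes, but sequencing the parent lets me subtract them. Moderate GC content gives me little reason to fear large coverage gaps.

I will go ahead unchanged. A preparation is ready if Qubit shows at least 500 ng within the core's volume limit, A260/280 is about 1.8 to 2.0, A260/230 is roughly 1.8 or higher, and most of the DNA runs above a kilobase or so, with nothing detectable in the blank. I will send the better duplicate of each strain, smear and all, and repeat an extraction only if both fall short.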